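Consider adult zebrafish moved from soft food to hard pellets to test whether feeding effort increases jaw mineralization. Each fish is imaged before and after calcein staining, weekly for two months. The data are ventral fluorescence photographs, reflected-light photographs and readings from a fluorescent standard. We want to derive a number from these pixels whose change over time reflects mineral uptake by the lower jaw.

A widefield pixel collects light from every depth, so its intensity is I = g(B + C) + b. Here g is instrument sensitivity, B is bone fluorescence, b is background, and C is calcein in the dead, keratinized caps of the skin's breeding tubercles.

Removing b and dividing by the standard leaves a quantity proportional to B + C. Subtracting an earlier session gives ΔB + ΔC, which isolates bone only if C is constant. However, C collapses within a day when caps are shed and returns after 7–14 days. Prestaining images cannot supply it, because the bath itself labels the caps.

We must therefore select pixels where C is always negligible. Align the sessions, map tubercles in both image types, and exclude the union of their positions, widened to cover their glow. In the remaining area, F = (mean bone − mean background) / mean standard, and uptake is F(after) − F(before). Confocal stacks would instead let us remove C by depth.

The ratio C/B is unknown, so compare masked with unmasked results and validate against micro-CT.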